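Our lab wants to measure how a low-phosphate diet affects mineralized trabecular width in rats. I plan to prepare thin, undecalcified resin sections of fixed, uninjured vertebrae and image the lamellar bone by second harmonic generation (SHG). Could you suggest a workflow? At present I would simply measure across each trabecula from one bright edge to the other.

Those edges may include osteoid. In healing sheep lamellar bone, deep unmineralized osteoid produces SHG about 8 µm beyond the mineral and can be brighter than the bone itself. In uninjured rat vertebrae, treat a similar overhang as something to anticipate and verify, and do not borrow the sheep distance as a correction.

Pilot a few sections from each diet. Record SHG, then map mineral in those same sections with backscattered electrons. Overlay them using internal structures, because the osteoid surface is missing from high-energy backscatter images. Compare where the two signals end.

To learn whether your bright rims could be osteoid, also divide its intensity by that of bone after background subtraction. Use unsaturated areas of like lamellar orientation, away from the mineral transition. A result over one indicates brighter osteoid.

If the edges agree in both groups and the surfaces lack unmineralized collagen, keep your SHG measurement. If SHG is wider, try measuring width from each section's registered mineral map as your first alternative.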